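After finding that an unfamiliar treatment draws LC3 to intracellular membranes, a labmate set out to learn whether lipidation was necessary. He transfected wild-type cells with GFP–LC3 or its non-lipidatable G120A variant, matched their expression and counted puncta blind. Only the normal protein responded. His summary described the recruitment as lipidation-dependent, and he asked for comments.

The customary comparison of these reporters in wild-type cells leaves endogenous lipidated LC3 in place, and so can overstate dependence. G120A may fail to form puncta there yet form them in ATG5 knockouts, possibly because its competitor is gone. Blinding and matched expression do not address this.

He should repeat the work with both reporters, expressed separately, in parental and ATG5-knockout cells. The knockout must show no LC3-II on a blot, even with chloroquine. All four combinations need vehicle, treatment and a two-hour starvation control, to which only parental GFP–LC3 should respond. Because knockouts collect p62 aggregates, each treated count needs its own vehicle count subtracted.

Induction of both reporters in knockouts would overturn his summary. Induction of the normal reporter in parental cells alone would support it, assuming the target membranes survive the knockout. He should verify any puncta with a membrane marker and by blotting endogenous LC3 after saponin extraction.

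How widespread this masking is remains unknown. Ordinary starvation needs no such test, but his unfamiliar treatment does.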